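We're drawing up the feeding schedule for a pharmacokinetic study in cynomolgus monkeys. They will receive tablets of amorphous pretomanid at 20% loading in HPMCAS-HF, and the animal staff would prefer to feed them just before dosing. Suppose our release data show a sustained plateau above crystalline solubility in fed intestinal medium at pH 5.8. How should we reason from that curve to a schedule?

Dose fasted until you have compared release with crystalline drug at pH 5.0, 5.5, 5.8 and 6.0 and followed any drop with fed/fasted dosing.

The dispersion's advantage is S = C/Cs, dissolved concentration over crystalline solubility. Your curve gives S above 1 at pH 5.8, but acidity brings S to about 1 at 5.0–5.5. Fed monkeys reportedly span 5–6, so your curve misses much of their range.

Whatever the cause, food also delays this dispersion's peak and tends to lower exposure. Give any fed arm blood draws between 8 and 24 hours.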